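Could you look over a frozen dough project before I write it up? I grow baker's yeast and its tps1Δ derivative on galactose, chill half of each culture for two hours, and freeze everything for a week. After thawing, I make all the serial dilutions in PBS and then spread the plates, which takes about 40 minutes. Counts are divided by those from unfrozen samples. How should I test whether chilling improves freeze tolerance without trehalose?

Check the PBS before interpreting those ratios. It can kill trehalose-deficient Candida, apparently through osmotic shock, though your yeast may differ. Thawed cells could suffer more than unfrozen ones, and chilling could alter that loss, so dividing by controls may create or conceal protection.

Dilute both strains, from every treatment, into PBS, galactose medium and 1 M sorbitol. Wait 40 minutes, plate, and express counts relative to medium. If PBS loses cells, repeat the experiment with every sample in sorbitol, assuming it performs well. If recovery is unaffected everywhere, keep your data.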